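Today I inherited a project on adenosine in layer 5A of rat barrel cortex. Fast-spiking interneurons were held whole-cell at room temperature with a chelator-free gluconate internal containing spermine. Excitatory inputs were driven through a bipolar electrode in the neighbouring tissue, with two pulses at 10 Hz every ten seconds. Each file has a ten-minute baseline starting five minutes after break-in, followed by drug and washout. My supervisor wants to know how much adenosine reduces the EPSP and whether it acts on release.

These EPSPs arise when current from the bipolar electrode fires nearby axons, whose terminals release glutamate onto the recorded interneuron. The only cell exchanging its contents with a pipette is the postsynaptic one.

That decides whether I can use such an early baseline. When a layer 5A pyramidal cell is itself held whole-cell, dialysis appears to raise its release probability onto fast-spiking cells, nearly doubling the EPSP over 20–30 minutes. In paired recordings, that growth could conceal inhibition, and I would locate it by replacing each partner in turn and then wait for the plateau. Here nobody broke into a presynaptic cell. I have no presynaptic dialysis to wait out and no reason to request replacement experiments, so the ordinary comparison is appropriate.

First, I will apply routine quality checks. Stimulus strength must be unchanged, membrane potential and response latency steady, and access resistance within 15% of its starting value. The 60 baseline sweeps should be flat, as in any drug experiment.

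Second, I will measure both EPSPs in each sweep, subtracting any remaining tail of the first from the second. I will average over the baseline and over fixed windows at the ends of drug application and washout.

Third, I will calculate each cell's percentage inhibition as 100 × (1 − mean drug EPSP1/mean baseline EPSP1). Recovery on washout will help distinguish a drug effect from a deteriorating recording.

Fourth, I will calculate the paired-pulse ratio in each window as mean EPSP2 divided by mean EPSP1. Averaging single-sweep ratios would give undue weight to sweeps with tiny first responses.

Finally, I will compare conditions within cells and report effects with confidence intervals, accounting for cells from the same rat. A reversible fall in amplitude with a rise in the ratio would support reduced release, although it would not prove it. I can start with the baselines as recorded.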